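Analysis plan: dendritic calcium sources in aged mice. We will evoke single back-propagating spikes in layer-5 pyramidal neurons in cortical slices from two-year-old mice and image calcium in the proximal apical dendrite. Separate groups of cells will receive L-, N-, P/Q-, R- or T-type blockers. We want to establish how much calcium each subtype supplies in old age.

Lost signal measures a channel's share only if the drug leaves the spike alone. At this site in young mice, N-type block widens the spike and raises calcium by roughly a quarter, while the T-type blockers ML218 and NNC 55-0396 together reduce both spike height and calcium. Findings vary across labs and preparations, so aged tissue needs its own check.

1. We will image voltage where we image calcium, comparing spike height and width before and after every blocker and vehicle.
2. If calcium rises or the spike widens within 0.5 ms after its peak, we will block BK potassium channels with local 1 μM iberiotoxin, add the calcium blocker, and compare with iberiotoxin alone. N-type block (1 μM ω-conotoxin-GVIA) will get this retest regardless.
3. A fall will estimate influx during a broadened spike, which may differ from the normal share. A continued rise will suggest another cause. This retest cannot correct for a smaller spike.

We will assign approximate shares only where selective block lowers calcium with the spike intact. Everything else will appear as unranked drug-sensitive fractions.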